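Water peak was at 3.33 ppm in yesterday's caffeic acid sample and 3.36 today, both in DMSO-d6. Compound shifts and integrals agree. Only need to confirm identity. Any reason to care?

No, a 0.03 ppm change in the water peak is normal. Its position in DMSO-d6 depends on hydrogen bonding, so it moves with water content, temperature and the concentration of an acidic solute such as yours. Today's sample probably just picked up a little more moisture.

If the compound signals also match a reference spectrum in DMSO-d6, including the three aromatic protons and the two alkene doublets near 7.4 and 6.2 ppm with couplings of about 16 Hz, you can record the identity as confirmed. The phenolic and acid OH signals may be broad or missing through exchange, which is also normal. Reference to residual DMSO at 2.50 ppm and carry on without rerunning it.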